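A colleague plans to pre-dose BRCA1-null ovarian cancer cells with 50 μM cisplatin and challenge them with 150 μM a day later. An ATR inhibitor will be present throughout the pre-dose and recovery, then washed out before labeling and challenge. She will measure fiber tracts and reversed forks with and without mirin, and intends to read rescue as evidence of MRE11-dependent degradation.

Her interpretation is sound. Mirin rescue becomes hard to read when a pre-dose has adapted these cells, so that tracts stay intact while mirin still raises the number of reversed forks. That adaptation requires ATR-dependent induction of the repriming enzyme PRIMPOL. Her cells spend the pre-dose and recovery with ATR inhibited, so PRIMPOL is not induced and the challenge still degrades nascent DNA. No additional cell line is needed. She should proceed as planned and report rescue of tracts and reversed forks as degradation.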